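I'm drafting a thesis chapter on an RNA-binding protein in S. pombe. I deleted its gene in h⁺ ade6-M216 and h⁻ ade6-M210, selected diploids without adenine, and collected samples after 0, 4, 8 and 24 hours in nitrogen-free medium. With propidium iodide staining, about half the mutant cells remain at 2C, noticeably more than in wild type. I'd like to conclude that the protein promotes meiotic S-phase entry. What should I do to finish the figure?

The most valuable step is to repeat this in diploids that cannot switch mating type. Your 2C peak may include cells expressing only P or only M, which cannot start meiosis, and your higher peaks may include mated cells. Different proportions of these could explain the gap between strains.

1. Introduce your deletion, marked with kanMX, into prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 parents whose mat1 alleles are linked to natMX and hphMX, respectively.
2. Mate overnight on malt extract agar, then streak on yeast extract agar containing nourseothricin and hygromycin together.
3. Pick colonies promptly, before they overgrow and sporulate. Inoculate at OD600 0.025 in minimal sporulation liquid with nitrogen and no amino acids.
4. At 0.3–0.5, wash three times without nitrogen, resuspend at 0.5, and repeat your sampling.
5. Run matched wild-type, mei3Δ and mei4Δ strains, remove clumps by gating, and examine the cells microscopically.

The size of the artifact is poorly known, so don't subtract a guessed background. Two-color map3 and mam1 reporters will show whether the new cultures express both mating types. If they do and the excess 2C persists, your conclusion is supported.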